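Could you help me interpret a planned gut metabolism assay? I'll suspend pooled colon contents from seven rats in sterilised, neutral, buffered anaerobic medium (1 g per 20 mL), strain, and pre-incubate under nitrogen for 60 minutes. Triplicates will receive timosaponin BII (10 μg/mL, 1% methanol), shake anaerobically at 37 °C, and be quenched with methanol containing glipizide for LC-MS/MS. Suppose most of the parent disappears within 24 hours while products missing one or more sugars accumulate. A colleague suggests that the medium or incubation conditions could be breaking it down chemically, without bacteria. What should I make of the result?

The question is whether anything in this incubation other than the gut contents could remove sugars from timosaponin BII. It is a furostanol saponin carrying a glucose at C-26 and a glucose-galactose chain at C-3, all attached by ordinary O-glycosidic bonds. Chemical cleavage of these generally needs strong acid and heat. Losing most of the parent in 24 hours would require a half-life of about half a day or less, whereas such bonds are expected to last orders of magnitude longer at neutral pH and 37 °C. Fermentation might lower the pH somewhat, but a buffered suspension would remain far from hydrolysing conditions. Sterilised medium supplies no active glycosidases, nitrogen limits oxidation, and 1% methanol does not cleave sugars. The colleague's mechanism is therefore much too slow to explain the result.

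The analysis could also mislead in small ways. Methanol can convert the C-22 hydroxyl to a methyl ether, and glycosides can shed sugars in the ion source. However, the ether is 14 Da heavier and retains its sugars, while source fragments co-elute with the parent and would decline with it. Neither produces separately eluting, sugar-depleted products that grow with incubation time.

By contrast, colon contents are rich in bacterial β-glucosidases and β-galactosidases, which perform exactly this chemistry. Residual host enzymes could contribute, but are likely to be minor in this material.

The result is best read as stepwise deglycosylation by the rat gut microbiota. Loss of the C-26 glucose with ring closure would give timosaponin AIII, and further trimming could give timosaponin AI and sarsasapogenin, with identities confirmed against standards. A parallel incubation in sterile medium or autoclaved suspension would document the point cheaply and should show largely intact parent, but chemical breakdown is not a good reason to doubt the interpretation.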